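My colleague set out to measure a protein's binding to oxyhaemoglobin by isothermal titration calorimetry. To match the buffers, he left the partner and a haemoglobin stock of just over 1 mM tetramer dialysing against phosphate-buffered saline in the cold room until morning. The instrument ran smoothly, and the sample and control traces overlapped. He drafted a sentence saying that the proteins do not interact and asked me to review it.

That conclusion is premature. Haemoglobin this concentrated, left overnight without reductant, can give a false negative despite the cold. Oxidative injury to the binding surface is the suspected cause, although the evidence is narrow. He should start again with new material and add fresh 1 mM β-mercaptoethanol to the dialysis buffer, using that buffer for his blank too. Treating the old tubes may achieve nothing. Alternatively, he can gel-filter fresh proteins and immediately titrate the partner into 20–40 μM haemoglobin. A known binder will show whether either preparation is active.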